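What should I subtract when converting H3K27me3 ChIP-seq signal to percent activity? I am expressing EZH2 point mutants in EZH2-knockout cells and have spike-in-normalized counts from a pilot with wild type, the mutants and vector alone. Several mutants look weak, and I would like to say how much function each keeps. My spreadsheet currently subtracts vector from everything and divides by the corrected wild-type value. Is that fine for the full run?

Add an arm rescued with catalytically dead EZH2 and subtract that instead. Y731F is a suitable choice, but verify the position in your isoform.

A blank has to share your samples' background. Cells left without EZH2 can accumulate EZH1, which appears to maintain some H3K27me3. Even inactive EZH2 brings EZH1 back down, so your spreadsheet may subtract signal that the mutant cells never had. If vector sat a fifth of the way from dead to wild type, a mutant with a fifth of normal activity would read as nothing.

Grow the arms in parallel at matched, roughly endogenous expression, and count over the same target regions. For each replicate, use 100 × (mutant − dead)/(wild type − dead). Confirm that wild type restores control-guide levels and that every protein, including the dead one, is expressed and co-precipitates with PRC2. Compare any that fail with vector, without calling their signal catalysis.

The gap has no established general size, and EZH1 is not its proven cause. Keep vector, report its score and blot EZH1 across the arms. If vector matches dead, your spreadsheet is fine.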